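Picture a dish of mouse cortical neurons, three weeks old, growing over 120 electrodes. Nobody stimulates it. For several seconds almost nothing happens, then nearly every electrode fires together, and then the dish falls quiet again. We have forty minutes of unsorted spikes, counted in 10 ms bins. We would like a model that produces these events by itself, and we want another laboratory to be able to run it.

These counts arise from neurons exciting one another until activity briefly sustains itself. Our model must both enter that state and leave it.

First, give each electrode a mean count λ = λmax/(1 + exp(−H))^γ, where H is a bias plus filtered spikes from the other electrodes, minus adaptation. Fit λmax and γ along with the couplings. An exponential rate is unlikely to burst properly.

Second, use negative-binomial counts, with variance λ + λ²/r. Fix r near the count dividing quiet from bursting. Try five times the median electrode's mean count, so a mean of 0.04 gives 0.2.

Third, replace self-history filters with adaptation variables, updated from the count S as c ← c(1 − dt/τ) + S·dt/τ. Fit about five timescales and gains, shared across electrodes. These provide the refractory spell after a burst.

Fourth, let the model run freely, and compare burst durations, sizes, intervals and activation order with the dish. Even a model that never bursts can predict the next bin well.

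Now comes the part to remember. Suppose the other laboratory uses Poisson spikes. You might guess that less noise means fewer bursts of the same length. But look at where the noise is. With r = 0.2, variance is just 1.2 times Poisson at λ = 0.04, and six times at λ = 1. Up there, saturation makes big counts ineffective, while a stretch of zeros can bring everything down. The noise seems mainly to end bursts. Keep your parameters under Poisson, and you should expect frequent, longer bursts. Refit under Poisson, and you should expect very few, apparently because the new couplings cannot hold the high state.

So, fifth, ship the distribution with the model. Draw g from Gamma(shape r, scale 1/r), independently for each electrode and bin, and sample Poisson(gλ). The match is exact.

The evidence for these effects is thin and does not cover stimulated networks. They should fade if λ stays well below r or adaptation alone ends bursts, so run both samplers and measure the difference yourself.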